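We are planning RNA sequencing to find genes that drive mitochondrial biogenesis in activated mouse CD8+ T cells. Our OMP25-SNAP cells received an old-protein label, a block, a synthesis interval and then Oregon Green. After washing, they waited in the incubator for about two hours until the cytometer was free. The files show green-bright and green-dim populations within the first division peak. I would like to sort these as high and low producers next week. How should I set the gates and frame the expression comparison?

The two hours at 37°C after labeling may have created your dim population. Nearly all activated CD8+ T cells label initially, but mitophagy then delivers the protein to lysosomes, where it is degraded and acid can quench the dye. Cells with little old label fade fastest. Your proposed gates could therefore give you genes associated with clearance, which you would attribute to biogenesis. The existing files cannot separate the two, so repeat the labeling before sequencing.

1. Label old protein, block and allow synthesis as before. Add 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C, including tag-negative and freshly blocked controls.
2. Wash promptly two or three times in cold buffer, spinning for five minutes at 4°C. Keep any surface staining brief and cold.
3. Acquire immediately from ice. This matters most, because time zero is your best estimate of synthesis, although it still reflects earlier turnover.
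4. Confirm that tagged cells clearly exceed both controls. Otherwise, add washes or reduce the dye. If a warm rest is unavoidable, use the shortest that works and verify similar retention across subsets.
5. Straight after labeling, return parallel aliquots to 37°C with 20 nM bafilomycin A or vehicle. Read at 30, 60 and 120 minutes. Include two hours with 1 µM CCCP as a positive control for loss.
6. Gate by division and old-label intensity. For each subset, calculate S(t) as median green fluorescence minus the time-matched tag-negative median. Retention is S(t)/S(0).

A dim population that emerges during the chase and shrinks with bafilomycin indicates clearance. Protection may be incomplete, and it will not distinguish quenching from destruction.

For biogenesis genes, sort chilled cells on their time-zero signal within one division peak. Cold handling is a reasoned precaution, so reread an aliquot after sorting to check for drift. For turnover genes, deliberately rest the cells for at least two hours before sorting.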